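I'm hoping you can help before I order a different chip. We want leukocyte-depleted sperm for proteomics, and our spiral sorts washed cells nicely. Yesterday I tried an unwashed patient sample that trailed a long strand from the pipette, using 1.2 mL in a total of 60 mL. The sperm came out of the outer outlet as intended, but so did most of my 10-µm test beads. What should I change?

The usual response is to retune the pump or replace the chip, but that abandons a working setup when the likely trouble is the sample. Highly viscous semen can displace large beads outward even at fiftyfold dilution, leaving sperm unaffected. Gel-like remnants gathering along the inner wall may be responsible, though this has not been confirmed.

Keep your washed-cell flow rate and put a fresh preparation through four times, saving only the outer fraction for each reload. Yesterday's outcome is what I would expect from pass one, and pass two may also disappoint. Those passes prepare the fluid, and the following ones do most of the purifying. You should finish with just under 4 mL, so make sure your dead volume is smaller.

Count sperm and beads at every reload, and photograph the channel to see whether the beads regain the inner wall. If they do, carryover may drop to a few percent while you keep roughly four-fifths of the sperm. Otherwise, increase the dilution or wash first. Beads are only surrogates, so count leukocytes before committing material to proteomics.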